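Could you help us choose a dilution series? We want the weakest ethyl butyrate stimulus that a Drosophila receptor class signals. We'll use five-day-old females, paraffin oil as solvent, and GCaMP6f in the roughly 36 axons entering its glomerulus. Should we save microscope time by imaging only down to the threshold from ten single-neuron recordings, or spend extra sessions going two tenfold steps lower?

Your first option lets a small sample set the limit for a much larger one. Independent noise in an average shrinks with the square root of the number of contributors, so an effect buried in the small sample may be plain in the large one.

Ten recordings give you ten neurons, however carefully you average. Imaging seven flies gives you about 250, for up to five times the signal-to-noise ratio. Stopping at the electrode threshold could exclude the very dilution you're seeking.

Take the longer series. Terminal imaging can resolve responses that single-neuron recordings miss, probably because pooling outweighs the optical noise. With an 8 Hz Poisson baseline and a half-second window, the standard deviation is 4 Hz. A 2 Hz rise is half a standard deviation in one cell, but at best three across 36. The evidence is too thin to say how far your threshold will move, so keep diluting until the signal disappears.

Measure all the labeled terminals as one region, average presentations within each fly, and require a response that beats paraffin oil and rises with dose. Keep the spike curves in any later treatment comparison, because calcium doesn't always follow firing and can't establish a change in receptor sensitivity alone.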